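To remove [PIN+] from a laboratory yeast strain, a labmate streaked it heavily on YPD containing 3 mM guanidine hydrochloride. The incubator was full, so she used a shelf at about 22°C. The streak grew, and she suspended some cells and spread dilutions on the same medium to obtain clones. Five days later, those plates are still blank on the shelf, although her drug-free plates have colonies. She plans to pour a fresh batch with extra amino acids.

The shelf is the likeliest cause. A dose that wild type hardly notices at 30°C can block colony formation near 22°C. Diluted cells suffer more than streaks, so her first plate offered false reassurance. Extra nutrients do not relieve this inhibition, and it does not show that the strain needs Hsp104 or its prion.

She should replate on the same batch at 30°C alongside wild type. Normal growth would argue against bad plates, and she could finish her single-colony passages there. The five blank days should not count as a passage, because curing depends on division.

If she must work cooler, she should spot dilutions of both strains on 0, 0.5, 1, 2 and 3 mM at the warmest controlled temperature available, waiting long enough to catch late colonies. She should choose the highest dose giving isolated colonies reliably. The limited plate evidence guarantees no curing dose at 22°C, so she must verify prion loss after drug-free regrowth, against untreated cells. Transient dominant-negative Hsp104 is the fallback.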